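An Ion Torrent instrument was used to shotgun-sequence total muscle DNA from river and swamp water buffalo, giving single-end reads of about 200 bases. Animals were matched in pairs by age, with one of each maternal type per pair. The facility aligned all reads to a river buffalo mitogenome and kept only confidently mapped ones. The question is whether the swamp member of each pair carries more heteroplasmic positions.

An allele fraction counts only reads that survive alignment. Imagine 95 genuine reads for every five from a nuclear copy. If mismatches to the reference remove four fifths of the genuine reads alone, 5% becomes 5/(19 + 5), or about 21%. Deeper sequencing preserves that ratio, and stricter mapping cannot recover lost reads.

Expect inflated counts in swamp animals, then, and realign them to a swamp mitogenome before excluding animals or comparing pairs. Both the mechanism and its size on this instrument are unconfirmed, so also swap references for both types and look for counts rising on the foreign one.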